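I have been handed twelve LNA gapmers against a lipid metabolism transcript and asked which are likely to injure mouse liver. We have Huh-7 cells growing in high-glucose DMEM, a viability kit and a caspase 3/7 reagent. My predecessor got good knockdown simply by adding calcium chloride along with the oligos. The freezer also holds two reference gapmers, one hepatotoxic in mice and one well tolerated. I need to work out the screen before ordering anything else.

Most people would first reuse the knockdown conditions and read viability. That risks false negatives. Given glucose, Huh-7 cells make much of their ATP by glycolysis and tolerate mitochondrial injury, which appears to contribute to gapmer toxicity. Knockdown only tells me that the oligo got in. To see clear death and caspase activation, I need galactose in place of glucose, forcing the cells to rely on oxidative phosphorylation. Low-glucose DMEM will not do, since it still contains about 5.5 mM.

1. For 50 mL, I will mix 43.55 mL glucose-free DMEM, 5 mL FBS (10%), 0.5 mL of 1 M galactose (10 mM) and 0.45 mL of 1 M CaCl₂ (9 mM added), leaving 0.5 mL for oligo. A base with 4 mM glutamine and 1 mM pyruvate is conventional.
2. I will make a matched glucose medium.
3. In both, I will titrate the candidates and references up to 2–3 µM, keeping some wells oligo-free.
4. I will pilot two to five days and choose the times that best separate the references. Toxicity should emerge around 48 hours and cell loss by 72, so an early negative means little.
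5. I will divide each background-subtracted signal by that of oligo-free cells in the same sugar and calcium, because galactose itself changes growth.
6. I will accept the run only if untreated galactose cells stay healthy and the references separate, then set thresholds from those references.
7. I will flag concentration-dependent viability loss or caspase activation in galactose even if glucose wells look normal, following up with propidium iodide for death and JC-1 for depolarization.

The gapmer evidence for this is thin, so I should calibrate against any other oligos with known animal outcomes. I could still miss mouse-specific off-targets and immune effects, and caspase activity in a dish will not prove apoptosis in liver.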